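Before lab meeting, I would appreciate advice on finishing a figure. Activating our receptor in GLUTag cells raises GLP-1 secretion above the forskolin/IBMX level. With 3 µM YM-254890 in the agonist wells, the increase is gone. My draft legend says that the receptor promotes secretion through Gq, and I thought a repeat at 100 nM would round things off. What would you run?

That legend may credit Gq with a drop unrelated to your receptor. YM cuts forskolin/IBMX-stimulated GLP-1 release in these cells by itself, strongly at 3 µM and still at 100 nM, so your repeat would share the flaw.

Rerun using the phorbol ester PMA at 300 nM, whose response withstands YM. Include unstimulated, PMA-only, and PMA-with-agonist conditions under both vehicle and 100 nM YM. Once you see that PMA alone is spared and the agonist boost is visible, express each boost relative to its matching PMA-only value. Claim Gq involvement only if YM reproducibly shrinks it.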